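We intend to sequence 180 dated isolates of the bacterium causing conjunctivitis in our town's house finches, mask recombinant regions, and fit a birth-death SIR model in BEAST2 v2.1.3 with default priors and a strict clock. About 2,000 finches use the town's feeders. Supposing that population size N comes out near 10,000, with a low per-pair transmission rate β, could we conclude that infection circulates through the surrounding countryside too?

That conclusion would hang on one half of a pair that the data see mostly in combination. Many birds transmitting rarely to each other give the same early growth as fewer birds transmitting readily. Where different explanations look so alike, an analysis can settle firmly on the wrong one.

On idealized epidemics, your software version with its default priors can inflate N about fivefold and shrink β about tenfold. The cause is unknown, findings vary among labs, and for a finch bacterium it is only a suspicion. Still, an error of that size would turn your 2,000 feeder birds into 10,000, and send you looking for a rural reservoir that needn't exist.

So that result alone wouldn't support the claim. Simulate outbreaks among 2,000 birds, with your sampling schedule and sequence diversity, and see whether your pipeline returns something near 10,000.

Then analyse both the real and simulated data by approximate Bayesian computation with a tree-shape kernel, which scores how closely simulated trees match your dated tree. Average over about ten trees per proposal, each pruned to 180 tips. This can recover N and β much better, although BEAST2 remains preferable for removal and sampling rates. If the methods give broadly similar βN, but BEAST2 has the higher N and lower β, suspect the estimator. Pursue the countryside explanation if a method that passes your simulations also finds a large N.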